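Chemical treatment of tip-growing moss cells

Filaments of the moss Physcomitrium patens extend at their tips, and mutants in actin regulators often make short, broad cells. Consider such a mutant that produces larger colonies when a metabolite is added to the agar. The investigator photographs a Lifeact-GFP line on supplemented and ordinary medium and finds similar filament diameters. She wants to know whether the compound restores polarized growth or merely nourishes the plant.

Measure shape in reporter-free plants alongside the fluorescent line before accepting a negative result. Lifeact affects actin dynamics, and if it partly corrects the mutant, treated and control plants both begin closer to normal. Their difference then understates what the compound can do. The evidence for such masking comes from a single fission yeast mutant and is qualitative, so in moss it is a possibility to test.

Begin by staining untagged filaments with calcofluor. Score diameter at the cross wall, cross-wall shape and number, and staining intensity separately, since they need not change together. Measure growth on the same medium and at the same age.

Next, compare wild type and mutant, each with and without reporter and compound. Look first at untreated mutants, where a more normal shape in the tagged line indicates suppression. Neither colony size nor a persistently abnormal actin pattern can answer this question.

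For every biological replicate, define rescue as untreated diameter minus treated diameter. Subtract tagged rescue from untagged rescue to estimate masking, and give a confidence interval across replicates. If the reporter moves either baseline or response, base conclusions on untagged plants and stain fixed filaments with phalloidin. Masking alone does not prove that reporter and compound share a mechanism.

Then knock out an enzyme that degrades the metabolite and assay growth over a twofold dilution series. A rising dose requirement suggests that breakdown products supply the benefit, and stronger rescue suggests the intact molecule. An unchanged response is ambiguous because other routes may remain. Repeat the imaging at an effective dose, since slowing breakdown can expose a shape response. Include untreated double mutants to reveal any improvement from the knockout itself.

Finally, supply the breakdown products and, separately, remove the importer if it is known. Action of the intact molecule inside cells predicts weak rescue by the products and loss of rescue without uptake. If clearly misshapen untagged plants grow better yet stay misshapen, the reporter is not the explanation.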